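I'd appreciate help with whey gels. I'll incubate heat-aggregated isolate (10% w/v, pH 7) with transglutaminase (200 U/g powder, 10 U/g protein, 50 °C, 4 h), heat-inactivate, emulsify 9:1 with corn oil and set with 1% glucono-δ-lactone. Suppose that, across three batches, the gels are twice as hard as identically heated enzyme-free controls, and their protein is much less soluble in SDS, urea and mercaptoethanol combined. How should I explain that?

If cross-linking turned out to be the wrong explanation, the step your enzyme-free control would miss is the addition of everything else in the enzyme powder. Your dose is 50 mg of powder per gram of protein, or about 0.5% w/v, usually mostly maltodextrin. That is small beside 10% whey isolate, and is unlikely to double hardness or make protein resist those solvents.

Transglutaminase also releases ammonia, which could alter acid setting. However, roughly a few millimolar would be competing with about 56 mM glucono-δ-lactone and substantial protein buffering. Comparing final pH would settle it, but a small shift would not explain the insolubility either. SDS and urea disrupt noncovalent interactions and mercaptoethanol reduces disulfides, so the extra insoluble protein points to other covalent bonds, and your matched heating accounts for those formed by heat alone.

You can explain the result as transglutaminase forming ε-(γ-glutamyl)lysine isopeptide cross-links. Preheating exposes glutamine and lysine residues, the enzyme joins the aggregates into larger polymers, and acidification reduces their charge so that they assemble into a stronger network around the oil droplets. Those bonds survive both enzyme inactivation and your extraction mixture, accounting for the doubled hardness and lower solubility.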